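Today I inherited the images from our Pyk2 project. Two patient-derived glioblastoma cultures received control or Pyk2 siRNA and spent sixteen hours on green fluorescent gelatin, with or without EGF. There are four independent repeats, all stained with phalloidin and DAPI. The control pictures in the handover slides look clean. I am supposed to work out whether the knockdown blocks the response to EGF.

I should find and score torn gelatin in all eight conditions before flattening or thresholding anything. Pyk2 knockdown can make these cells pull, fold and rip a coat that controls leave in place. Counted as digestion, those holes could conceal an inhibition or turn it into an apparent increase. If EGF changes the ripping, the interaction would be wrong too.

Working blind with phalloidin alongside, I will call a gap a tear when its edge is sharp and adjoins bright, gathered gelatin. Rimless dots near actin puncta will count as digestion. Tears and folds stay out of my background estimate and mask. One threshold then gives degraded area per nucleus, both taken from the scorable parts of each coverslip.

I will also tabulate the percentage of cells with invadopodia, torn area and the fraction of cells excluded. I may be discarding the strongest knockdowns, so I will compare all four repeats with and without exclusion. Inseparable conditions get marked unquantifiable.

These rules have not been validated, so doubtful gaps need a GM6001 repeat, in which tears should persist.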